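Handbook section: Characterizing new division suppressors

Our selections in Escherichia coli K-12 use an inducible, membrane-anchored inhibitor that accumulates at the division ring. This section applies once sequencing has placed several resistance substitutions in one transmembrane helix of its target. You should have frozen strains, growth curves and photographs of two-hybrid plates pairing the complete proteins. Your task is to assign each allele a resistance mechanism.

People commonly read unchanged plate colour as retained binding. That is unsafe because the full-length signal can survive substitutions that abolish recruitment to the ring.

1. Place each allele at the native locus, because remaining wild-type target could recruit inhibitor.
2. Image tagged inhibitor with an independent ring marker and score the fraction of rings occupied. This is the key test, since it separates absent inhibitor from absent rings.
3. Blot for intact, equally abundant fusion, because degradation can mimic failed recruitment.
4. Find a stable segment that localizes alone, using truncations and domain swaps. Accept one that no longer blocks division, since targeting and inhibition are separable.
5. If one exists, repeat the two-hybrid with it beside full-length inhibitor, against wild-type and resistant targets, to expose hidden defects. Confirm by replicated co-immunoprecipitation, because colour is qualitative.
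6. Measure length without inhibitor, because hyperactive mutants are usually short.

Record impaired recruitment when rings are empty, segment binding falls and length is normal. Occupied rings or short cells call for tests of activation or tolerance.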